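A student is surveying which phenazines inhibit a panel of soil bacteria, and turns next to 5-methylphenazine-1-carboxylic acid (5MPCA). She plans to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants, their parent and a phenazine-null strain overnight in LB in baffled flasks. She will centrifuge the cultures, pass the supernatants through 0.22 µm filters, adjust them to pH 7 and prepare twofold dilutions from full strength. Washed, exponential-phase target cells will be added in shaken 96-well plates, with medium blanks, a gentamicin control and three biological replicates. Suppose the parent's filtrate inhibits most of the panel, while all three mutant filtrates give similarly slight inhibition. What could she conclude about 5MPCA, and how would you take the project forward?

The logic of the mutants follows the pathway. PhzM methylates phenazine-1-carboxylic acid to give 5MPCA, and PhzS converts that to pyocyanin. The phzS mutant should therefore make 5MPCA, while the phzM mutant should not. Their similarly weak filtrates seem to suggest that 5MPCA is inactive and that pyocyanin accounts for the parent's effect.

Some alternative explanations are already well covered. Adjusting the pH removes differences in the alkalinity of spent LB, and the phenazine-null filtrate approximates the effects of nutrient depletion and other secreted products. Sequence verification makes a mistaken genotype unlikely. Inhibition by the parent's filtrate and by gentamicin would show that the assay can detect activity.

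Those controls do not establish that 5MPCA reaches the targets, however. Pyocyanin is stable enough to accumulate overnight and survive handling, whereas 5MPCA is a reactive, short-lived intermediate. In an aerated culture that becomes alkaline and is rich in amines, it is liable to decay or be converted into other products, including red aeruginosins. Red colour in the phzS culture would thus suggest that it had been made, without showing that any remained. Identical processing can preserve the parent's active compound while leaving the phzS filtrate almost devoid of the one being tested, and neutralisation cannot restore it, although laboratories differ on whether phzS mutants yield 5MPCA-rich supernatant. An inactive compound and an absent compound would give the same result.

She can conclude with reasonable confidence that the parent's inhibition depends on both enzymes and is probably due to pyocyanin, but the activity of 5MPCA remains unresolved, with a high risk of a false negative. The next step is to expose the panel to continuous production, growing targets immediately beside live phzS colonies or across a thin permeable membrane, with the same three comparison strains. Greater inhibition by phzS than by phzM and the null strain would implicate 5MPCA or its products. Before accepting a negative result, she should confirm by prompt LC-MS that intact 5MPCA reaches the target side.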